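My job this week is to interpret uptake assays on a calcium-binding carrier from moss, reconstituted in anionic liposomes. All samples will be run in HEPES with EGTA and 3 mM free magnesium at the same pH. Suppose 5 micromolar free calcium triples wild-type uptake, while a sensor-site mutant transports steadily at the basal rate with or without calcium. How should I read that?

I would distrust this if the EGTA samples had no divalent cation left. With human citrin in anionic liposomes and salt-free buffer, that can shut down uptake and make calcium seem regulatory without any sensor. But every sample here has 3 mM free magnesium, so a few micromolar calcium barely changes the cation supply. The mutant also remains active while losing the response, which ties the stimulation to the altered site. The ordinary reading holds, and I would conclude that calcium activates this carrier through its sensor.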